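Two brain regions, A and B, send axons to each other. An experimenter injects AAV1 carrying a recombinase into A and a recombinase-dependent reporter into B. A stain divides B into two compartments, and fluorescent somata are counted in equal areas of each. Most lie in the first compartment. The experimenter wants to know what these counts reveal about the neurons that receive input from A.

Labeling alone cannot establish input, because virus arrives either transsynaptically or retrogradely. Map each route separately, using labeled terminals and a conventional retrograde tracer. Identical patterns are uninformative.

Suppose terminals favor compartment one, which holds fraction v of reporter cells and t of tracer cells. If a share r of reporter cells is retrograde, it contributes r(1 − t) to compartment two. This cannot exceed 1 − v, so **r ≤ (1 − v)/(1 − t)**.

This rough ceiling assumes that retrograde AAV1 samples like the tracer and that the reporter works equally in both compartments. Findings differ between laboratories, so test each pathway yourself.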